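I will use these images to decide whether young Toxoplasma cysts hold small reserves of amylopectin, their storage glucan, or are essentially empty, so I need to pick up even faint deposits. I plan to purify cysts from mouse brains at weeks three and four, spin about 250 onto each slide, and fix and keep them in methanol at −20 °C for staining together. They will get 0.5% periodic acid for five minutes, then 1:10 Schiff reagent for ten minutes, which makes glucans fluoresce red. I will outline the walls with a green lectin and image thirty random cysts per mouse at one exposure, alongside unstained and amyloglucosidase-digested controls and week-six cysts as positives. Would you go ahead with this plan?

Periodic acid oxidises neighbouring hydroxyl groups on many sugars, so Schiff reagent will light up glycoproteins as well as amylopectin. That could mimic a small reserve, but the wall is spatially distinct, and signal surviving amyloglucosidase gives us the background inside it. Oxidation may also weaken lectin binding, although we need only an outline, and its failure would be obvious.

A single exposure chosen for bright week-six cysts could leave young ones near the noise floor. Since the positives need only show that staining worked, we can tolerate their saturation, and the shared setting need not cost us sensitivity.

Methanol is harder to dismiss. Besides precipitating proteins, it extracts membrane lipids, and it cross-links nothing. Large glucans are insoluble in alcohol, so we would not expect them to dissolve in the freezer. Afterwards, though, the permeabilised parasites pass through aqueous acid, Schiff reagent and washes. Large, semicrystalline granules should stay put, whereas small, loosely packed glucan particles disperse more readily in water and have neither intact membranes nor a cross-linked protein mesh to hold them. Those may be just the deposits that young cysts contain.

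Our controls would miss that loss. Week-six cysts could stay bright on their larger granules, while a young cyst that had lost its reserve would match the digested control exactly as an empty one would. Imaging thirty per mouse would only make the biased estimate more precise.

We should therefore change the fixation before going ahead. Selective loss is a credible risk, though far from certain, and it could reverse our conclusion. We should fix the main slides in 4% paraformaldehyde without methanol storage, giving them their own digested and no-periodate controls because residual aldehydes react with Schiff reagent. We should also keep paired methanol slides from the same young preparations to measure any loss. Only if the cross-linked cysts also lack digestible signal should we call them essentially empty.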